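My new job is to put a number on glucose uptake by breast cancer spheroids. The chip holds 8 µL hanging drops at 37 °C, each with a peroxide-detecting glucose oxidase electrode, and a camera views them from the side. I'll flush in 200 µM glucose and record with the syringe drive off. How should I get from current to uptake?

The electrode sees glucose only at second hand, through a product, and nothing will be flushing that product out. The level of any intermediate depends on removal as much as on supply, so it can climb even while supply shrinks. If peroxide behaves that way here, dividing by a flow calibration slope will give me too much glucose and too little uptake.

Some chips show little interference, and I can't tell about mine without looking. I'll add an enzyme-free, hydrogel-coated electrode to each drop and leave several drops without spheroids. If the enzyme-free signal is slight and those drops read properly after evaporation correction, the slope will do.

If peroxide matters, it gets its own term. I'll measure its clearance constant, kP, in a stopped peroxide-only solution, then record spheroids for hours. Using volumes from the camera, I'll multiply background-subtracted current by V/V0 and fit a·exp(−kP·t) + c·exp(−kt). The tissue's rate constant is k minus the enzyme's, which for a thin coating is roughly the calibration slope divided by both Faraday's constant and the starting volume.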